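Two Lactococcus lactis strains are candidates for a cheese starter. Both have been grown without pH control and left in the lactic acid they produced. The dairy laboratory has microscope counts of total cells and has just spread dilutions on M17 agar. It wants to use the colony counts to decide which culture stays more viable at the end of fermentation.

Each survivor becomes countable only after recovering and multiplying. Hence, today's count = final count × fraction visible so far. That fraction cancels in a comparison only when both strains share it, yet acid-stressed relatives can recover at different speeds. A common early reading can therefore hide the better survivor.

Bring both fractions close to one by marking fresh colonies every day, keeping the agar from drying, until neither strain adds any for two straight days. Compare those totals. Set aside five days initially, but trust the plateau, since that timing is unverified for these starters.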